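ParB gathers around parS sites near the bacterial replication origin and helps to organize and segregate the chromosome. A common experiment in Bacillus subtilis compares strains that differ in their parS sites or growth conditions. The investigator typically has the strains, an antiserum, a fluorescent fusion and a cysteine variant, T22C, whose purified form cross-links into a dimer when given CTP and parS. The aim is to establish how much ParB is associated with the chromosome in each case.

Measure the DNA bound by hydrolysis-proficient ParB directly, using chromatin immunoprecipitation (ChIP). This choice matters more than any later refinement.

The T22C cross-link seems a convenient substitute, but it reports only whether the N-terminal gate is closed at that moment. A state needed for loading need not persist afterwards. In cells, the dimer is barely detectable even with every parS site present, although ParB forms bright foci. Hydrolysis presumably outpaces closure, leaving much of the localized protein open.

Blocking hydrolysis with E78Q or E111Q produces a strong dimer, but most of it remains without the strong parS sites, and closed clamps accumulate off DNA. These mutations also lower occupancy at parS and broaden the enriched region. Dimer fraction therefore understates association in one background and overstates it in the other.

The procedure is as follows.

1. Grow replicate cultures, including a strain lacking parS as the baseline.
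2. Fix with formaldehyde, shear the chromatin and reserve an input sample. Precipitate with anti-ParB serum where possible, because tags can reduce enrichment.
3. Reverse the cross-links and run qPCR at each parS site, its flanks and a distant locus. With efficient primers, percent recovery is 100 × f × 2^(Ct of input − Ct of precipitate), where f is the input volume divided by the volume used for precipitation.
4. To compare totals, sequence the samples, ideally with a spike-in. Subtract background and integrate across each entire enriched region. Set the windows from the observed profiles, since peak height confounds amount with spreading.
5. Check the comparison by imaging the fraction of fluorescent ParB in foci.

The result is relative occupancy and does not count molecules. No calibration exists here for intermediate parS numbers, so each strain must be measured. Gate cross-linking remains appropriate for questions about conformation.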